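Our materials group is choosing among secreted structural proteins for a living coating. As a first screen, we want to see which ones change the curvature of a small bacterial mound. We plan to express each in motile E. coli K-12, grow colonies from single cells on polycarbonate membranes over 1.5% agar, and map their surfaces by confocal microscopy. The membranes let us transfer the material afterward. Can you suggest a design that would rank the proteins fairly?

Your host has working flagella, and a membrane separates it from the agar. Firm agar therefore gives no assurance that cells stay put. On PVDF they can move, possibly through a film of liquid, and colonies become skewed and irregular. In your screen, such distortion could be mistaken for a protein's effect on curvature.

Start by making a flagellin deletion, ΔfliC. Support for this remedy is qualitative and comes from PVDF on M9 glucose, so polycarbonate needs its own check. Seed well-spaced single cells of both hosts on your membranes and image after 24 hours at 37°C. See whether the deletion gives round outlines, equivalent cross sections in every direction and consistent replicates.

If so, express every candidate in that host and include the ΔfliC parent as the baseline. Keep its adhesin and matrix genes, including *flu* and *fimA*, whose removal could alter the form you are measuring. Standardize agar depth and growth time, then rank candidates using local surface slopes.

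Flagella can also be structural material, so retest your finalists if the finished coating will contain them.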